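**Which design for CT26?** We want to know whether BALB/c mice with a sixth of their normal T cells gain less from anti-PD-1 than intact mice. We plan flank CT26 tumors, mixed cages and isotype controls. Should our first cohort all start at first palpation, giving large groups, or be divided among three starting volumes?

**Best answer:** A single early start tests a weakened system only under its lightest load. Whatever capacity remains may cover that load, leaving performance unchanged. Your residual T cells might control tiny tumors well enough to make depletion look harmless.

With MC38, anti-PD-1 alone can conceal severe lymphopenia in just this way. For CT26 it is only a suspicion, and even for MC38, reports conflict on whether larger tumors respond.

Divide the cohort, therefore, and treat it as a pilot. Run both hosts at palpation, around 100 mm³ and around 200 mm³, looking for a size where intact mice gain clearly more. If larger tumors respond in neither host, try chemoradiotherapy in all arms first. In MC38, 12 Gy locally plus 4 mg/kg cisplatin, two days before antibody, can leave only controls benefiting. Check that it slows CT26 just temporarily and that anti-PD-1 adds benefit in intact mice.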